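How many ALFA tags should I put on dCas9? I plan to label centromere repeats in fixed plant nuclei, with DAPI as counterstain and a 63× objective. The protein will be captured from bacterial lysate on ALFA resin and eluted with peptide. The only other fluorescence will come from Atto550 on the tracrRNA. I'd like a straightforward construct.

Best answer: This resembles designs in which repeated epitopes set the brightness, but that requires a fluorescent detector to bind them. With minibody and secondary antibody, signal rises almost proportionally from three to twelve ALFA tags, making six per terminus about twice as bright as three. Short linkers add nothing measurable there, and twelve per terminus weakens labelling and increases background.

Your light comes from the RNA, so extra tags would recruit no extra dye. The tag only has to hold the protein on the resin, which one copy does. Use a single terminal ALFA tag, purify as planned and image the Atto550.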